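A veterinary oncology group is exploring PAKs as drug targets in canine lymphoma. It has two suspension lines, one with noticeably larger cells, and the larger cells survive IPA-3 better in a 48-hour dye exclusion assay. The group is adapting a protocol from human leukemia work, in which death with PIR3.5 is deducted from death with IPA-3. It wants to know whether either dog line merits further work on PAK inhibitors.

**1. What must be established before the protocol is borrowed?**

The group must learn whether each dog line tolerates PIR3.5. The isomer can be much deadlier than IPA-3 in an individual human line, and that slim evidence predicts nothing specific about canine cells. Each line therefore needs a vehicle control and a 5, 10 and 20 μM series of both compounds, for 48 hours at the working density.

**2. Suppose PIR3.5 kills one line heavily. Should PAK be dropped as a target there?**

No. The isomer may kill by a route that IPA-3 does not share. Its toxicity should be disclosed and the deduction abandoned. The deciding test is whether genetic depletion or an unrelated inhibitor reproduces the death when it reduces PAK activity to a similar degree.

**3. Are the larger cells less dependent on PAK?**

They may merely reach a lower internal drug concentration. Seed both lines equally, since density affects accumulation, and treat for one hour. Measure IPA-3 fluorescence in dye-free samples on a cytometer, using 405 nm excitation and 450 nm emission. Subtract each line's untreated mean and divide by its diameter cubed to allow for cell volume.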